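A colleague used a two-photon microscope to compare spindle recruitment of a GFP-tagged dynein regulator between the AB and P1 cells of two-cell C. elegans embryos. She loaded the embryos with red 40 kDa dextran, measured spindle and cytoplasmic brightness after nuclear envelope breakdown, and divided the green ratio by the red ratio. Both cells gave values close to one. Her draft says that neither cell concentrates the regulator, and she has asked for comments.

Most people would first try a better-matched dextran size, but dextrans of different sizes all gather in the worm spindle region at about the same time. Her division may therefore have removed real recruitment. She should change polymers, starting with nonreactive rhodamine-labeled polyethylene glycol (PEG) that intact nuclei exclude. PEG is not expected to gather there, although support for this is sparse. She should verify, with tracer alone, that its spindle-to-cytoplasm ratio levels out around one in both cells. She can then repeat her calculation at the PEG plateau and report the uncorrected ratios alongside it.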